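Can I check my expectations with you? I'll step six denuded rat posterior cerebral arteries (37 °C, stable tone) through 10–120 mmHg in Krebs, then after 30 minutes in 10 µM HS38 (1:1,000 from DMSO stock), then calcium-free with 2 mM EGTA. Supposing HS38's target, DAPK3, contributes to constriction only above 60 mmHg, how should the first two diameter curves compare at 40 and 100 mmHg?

On your supposition, the curves should overlap at 40 mmHg and separate at 100 mmHg, with the arteries wider in HS38 because DAPK3's contribution to constriction has been removed.

Could the DMSO produce that widening, given that only the second run contains it? It can relax vascular smooth muscle, but appreciable effects generally need concentrations approaching 1% or more. Your dilution gives 0.1%, which normally has little effect on myogenic tone. To mimic your prediction, it would have to relax the vessels substantially at 100 mmHg while sparing whatever tone they have at 40 mmHg. That is unlikely at this dose.

So the straightforward expectation holds. At 40 mmHg, paired diameters should be essentially the same. Above 60 mmHg the curves should diverge, and at 100 mmHg the arteries in Krebs should hold their diameter or narrow, while in HS38 they sit closer to the calcium-free curve. They should remain narrower than that passive diameter to the extent that other pathways sustain tone.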